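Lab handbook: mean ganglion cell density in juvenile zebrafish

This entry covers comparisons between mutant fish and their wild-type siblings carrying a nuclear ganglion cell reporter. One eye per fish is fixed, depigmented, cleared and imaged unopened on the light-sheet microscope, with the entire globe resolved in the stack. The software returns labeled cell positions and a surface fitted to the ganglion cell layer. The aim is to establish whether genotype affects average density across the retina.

1. Use the full retinal surface. Restriction to a shared, disc-aligned region is needed when dissection removes unequal amounts of sparse periphery, inflating density and reducing totals. These eyes are imaged unopened, so nothing has been removed.
2. Divide all labeled cells by the fitted surface area, because that surface represents the same complete structure in every fish.
3. Compare genotypes with one value per fish, since the animal is the independent unit.
4. Report counts and areas too, because eye size can change density without changing cell number.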